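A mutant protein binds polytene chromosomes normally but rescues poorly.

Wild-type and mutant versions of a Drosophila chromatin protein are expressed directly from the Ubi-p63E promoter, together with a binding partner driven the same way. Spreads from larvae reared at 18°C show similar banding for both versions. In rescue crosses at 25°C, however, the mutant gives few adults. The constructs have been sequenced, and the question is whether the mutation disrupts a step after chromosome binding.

Repeat the spreads and the rescue at one shared temperature, and measure the protein at both temperatures before proposing a mechanism. Proteins expressed from Ubi-p63E can be more abundant at 18°C than at 25°C, which is the reverse of the usual GAL4/UAS trend. Your stained larvae may have had enough extra protein to hide a binding defect.

1. Rear the same genotype at 18°C and 25°C in several independent batches. Collect the sex, stage and tissue used in your assays, matching animals by stage because development is slower in the cold.
2. Blot for the transgenic protein, its partner and a loading control. Include wild-type animals to see whether the transgene already exceeds the endogenous level.
3. Run a twofold dilution series alongside, and use bands within its linear range. Calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C).
4. Calculate a confidence interval for log R across batches. An interval wholly above zero supports an increase. If R is close to one, temperature-dependent dosage is unlikely to explain the mismatch.
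5. Compare mutant and control at equal temperature and copy number. Normal banding at 25°C, where rescue fails, would support a defect after binding.
6. If you need the cause of an increase, measure transgene RNA, test an unrelated reporter with the same promoter and site, and blot again without the partner transgene.

Do not assume that the partner holds the level steady. A stabilizing partner under the same promoter may contribute to the rise.

The evidence for this effect is limited to females co-expressing MSL1 and MSL2 at 86Fb, and its size and mechanism are unsettled. Treat it as a provisional expectation for similar constructs, and do not carry it over to other promoters.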